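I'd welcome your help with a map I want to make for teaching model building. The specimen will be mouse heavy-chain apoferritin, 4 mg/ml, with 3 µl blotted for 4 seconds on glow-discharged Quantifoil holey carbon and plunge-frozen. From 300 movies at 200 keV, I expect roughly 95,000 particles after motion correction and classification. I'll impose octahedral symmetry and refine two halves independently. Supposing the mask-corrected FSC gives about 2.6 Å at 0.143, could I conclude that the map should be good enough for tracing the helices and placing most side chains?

Yes, a 2.6 Å apoferritin map should let students trace the helices and place most side chains. At that resolution the backbone is continuous, aromatic residues give clear landmarks for the sequence register, and many rotamers are recognisable.

A single FSC value can hide directional blurring if particles favour certain orientations, but that would require large gaps in angular coverage. Apoferritin is nearly spherical, and octahedral symmetry gives each particle 24 equivalent views, so your 95,000 particles supply about 2.3 million well-spread subunit views. Even a moderate preference would have little effect.

After routine sharpening, expect weak density mainly at the termini and the tips of some surface lysines and acidic residues.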